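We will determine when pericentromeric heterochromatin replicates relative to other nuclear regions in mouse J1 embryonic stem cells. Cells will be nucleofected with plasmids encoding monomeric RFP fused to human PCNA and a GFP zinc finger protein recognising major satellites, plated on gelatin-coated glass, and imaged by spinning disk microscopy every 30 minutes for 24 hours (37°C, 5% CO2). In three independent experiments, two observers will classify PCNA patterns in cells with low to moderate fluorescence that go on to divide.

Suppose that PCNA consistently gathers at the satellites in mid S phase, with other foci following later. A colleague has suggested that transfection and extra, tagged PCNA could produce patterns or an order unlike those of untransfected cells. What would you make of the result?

If this conclusion turned out wrong despite agreeing observers and repeats, I would look for something shared by every scored cell. All were nucleofected and carry both reporters, so the planned checks cannot reveal an effect common to them.

Could extra PCNA be that effect? It would have to move large satellite blocks hours earlier, or delay other regions past them. But PCNA is loaded at primed DNA after origins fire, while firing order is set upstream by chromatin and initiation factors. Excess mostly adds diffuse background, and human and mouse PCNA are nearly identical. Transfection stress might lengthen S phase or produce repair foci, but I would not expect it to generate a consistent, orderly succession in modestly expressing cells that then divide.

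I also wonder about the zinc finger, since it sits on the very DNA being timed. To advance replication it would need to open that chromatin substantially. It carries no activating or modifying domain, so at modest expression, with chromocentres still compact, this also seems unlikely.

I would therefore accept the result: in these J1 cells, pericentromeric heterochromatin replicates mainly in mid S phase, and some other regions replicate afterwards. Half-hourly frames are ample to resolve that order over an S phase lasting many hours. If my colleague wanted direct reassurance, an EdU pulse and chase in untransfected cells, stained for endogenous PCNA and with DAPI marking chromocentres, would remove both reporters at once. I expect it to show the same order.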